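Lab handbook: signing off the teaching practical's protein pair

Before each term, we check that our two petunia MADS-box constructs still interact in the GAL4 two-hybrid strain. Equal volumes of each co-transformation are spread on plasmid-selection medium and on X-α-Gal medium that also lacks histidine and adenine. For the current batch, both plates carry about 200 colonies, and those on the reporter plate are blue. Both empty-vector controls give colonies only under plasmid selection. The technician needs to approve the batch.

These counts arise because one plate supports all co-transformants, while the other supports only those with active reporters. When just a small minority respond, a few picks can miss them, and 50–100 individual patches are needed. Here the counts match, so nearly all respond and the routine check suffices.

1. Patch three colonies from the plasmid-selection plate onto both media, since a few will be representative.
2. Patch both controls alongside them to expose any background.
3. Approve the batch if only the test pair grows blue on reporter medium within five days, because that confirms the positive.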